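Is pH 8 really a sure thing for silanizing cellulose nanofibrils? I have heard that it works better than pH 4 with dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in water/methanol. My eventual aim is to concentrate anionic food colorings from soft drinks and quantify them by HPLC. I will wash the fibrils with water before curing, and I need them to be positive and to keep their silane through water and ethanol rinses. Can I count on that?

Yes, for at least one type of cellulose nanofibril. With your reagent and order of steps, pH 8 makes that type positive, and its silane survives both rinses. At pH 4 essentially none remains, so you would lose the sites meant to capture your colorings.

Set the silane solution to pH 8, mix at room temperature for 2 h, and allow 24 h of stirring with the fibrils. Spin them down, wash thoroughly with water, freeze-dry, and heat at 110–150 °C for 1–3 h. Some particles of about 10 µm will be present.

Nobody can promise the same advantage for every fibril source. Check yours with a small batch at each pH, rinsed with water and ethanol after curing. You want a positive zeta potential and alkyl infrared bands near 2850 and 1467 cm⁻¹, judged against the starting fibrils. Dye recovery is a separate matter, which you can measure with spiked drinks.

Plan on pH 8, and start the recovery work when your small batch passes.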